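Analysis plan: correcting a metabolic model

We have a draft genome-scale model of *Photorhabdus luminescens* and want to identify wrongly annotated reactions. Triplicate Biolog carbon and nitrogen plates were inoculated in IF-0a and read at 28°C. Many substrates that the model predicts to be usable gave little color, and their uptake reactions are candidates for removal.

No reaction will be deleted on these data. IF-0a reportedly suppresses growth and respiration in *Photorhabdus*, so the mismatches may be false negatives. We will repeat the plates in ammonium-free M9 salts with dye. Carbon plates will receive 0.05% w/v Casamino Acids, since tested strains need organic nitrogen, and nitrogen plates will receive 20 mM D-mannose instead. Because support for the inhibition is limited, we will also compare both fluids with matched cells and dye, adding both supplements to each. Only the repeated profiles will guide model edits.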